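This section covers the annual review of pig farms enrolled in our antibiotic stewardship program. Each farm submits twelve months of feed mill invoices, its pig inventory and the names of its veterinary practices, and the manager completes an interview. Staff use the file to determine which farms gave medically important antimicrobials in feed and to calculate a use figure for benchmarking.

1. Obtain each practice's sales and valid prescriptions, including handwritten ones, even when invoices and interview both show no use. Premix sold by a veterinarian bypasses the mill and may go unmentioned, so both can be wrong together.

2. Ask what was mixed into feed during outbreaks, because managers may not regard brief treatments as medicated feed.

3. Reconcile prescriptions with deliveries and clinic sales in both directions. A prescription absent from mill records may have been filled at the clinic, and some deliveries lack prescriptions.

4. Record a farm as a user on any purchase or reported use. File unfilled prescriptions separately, since they show only intent.

5. Calculate grams as feed kilograms × mg/kg ÷ 1000, prorate to the year and divide by pig-years. Estimate missing quantities from pigs treated × treatment days × intake for that growth stage, since intake changes with age.

6. Label the farm count a minimum if veterinary records are missing. Do not scale it up, because evidence on the shortfall is limited and comes from cattle.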